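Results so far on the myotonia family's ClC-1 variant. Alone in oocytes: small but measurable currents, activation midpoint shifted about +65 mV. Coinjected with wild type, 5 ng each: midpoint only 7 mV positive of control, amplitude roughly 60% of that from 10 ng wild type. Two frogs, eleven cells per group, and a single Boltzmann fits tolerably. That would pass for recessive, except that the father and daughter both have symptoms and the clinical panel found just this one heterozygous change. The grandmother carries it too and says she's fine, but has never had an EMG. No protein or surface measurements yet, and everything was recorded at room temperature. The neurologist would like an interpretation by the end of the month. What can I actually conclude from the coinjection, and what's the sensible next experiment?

The variant impairs function, but shows little dominant negative effect under these conditions. About 60% is close to what the wild-type RNA should supply alone. That doesn't establish recessive inheritance, and a single Boltzmann can hide a small shifted component.

Next, repeat with 5 ng wild type alone alongside both groups, lowering all doses if current doesn't scale with RNA. Compare open probability near −80 mV, separating fast and common gating. If those match, try mammalian cells at 37°C with surface measurements.

Meanwhile, ask for the grandmother's EMG and CLCN1 deletion and duplication testing in both patients, and check that SCN4A and the myotonic dystrophy expansions were covered. For now, report loss of function with no clear dominant negative effect, leaving reduced penetrance or a missed second allele open.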